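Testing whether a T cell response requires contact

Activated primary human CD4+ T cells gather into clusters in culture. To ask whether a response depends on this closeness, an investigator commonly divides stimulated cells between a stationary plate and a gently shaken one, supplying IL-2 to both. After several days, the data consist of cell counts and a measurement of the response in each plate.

Reading the difference as a pure contact effect assumes that activation stayed equal. Expect instead that the shaken cells will carry less surface CD25 and ICAM-1. Neither added IL-2 nor normal growth rules this out. Clusters may sustain activation through local signals, although that explanation is untested. Any response that increases with activation can consequently appear more directly dependent on contact than it is.

Measure the baseline before interpreting the response. Divide each donor's activated cells among identical plates at equal volume and density. Stain both markers on division, near 48 hours and at every assay time. Use fluorescence intensity across all live single cells, as percent positive can miss dimming. For untreated cells, compute d = log2(shaken intensity / static intensity). Verify also that shaking dispersed the clusters and preserved viability.

Where d is negative, describe the outcome as a combined effect of agitation, contact and activation state, and test contact separately by blocking LFA-1 in stationary wells. The evidence is sparse and inconsistent across laboratories, so confirm the decrease in each new system.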